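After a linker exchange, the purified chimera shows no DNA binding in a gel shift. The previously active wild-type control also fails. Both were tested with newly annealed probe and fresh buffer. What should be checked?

Check the new probe first, then the fresh buffer. With the wild-type control failing too, this gel says nothing yet about the chimera.

The quickest test is one gel using wild-type protein with old and new probe, each in old and new buffer, plus probe-only lanes. If the old reagents are gone, borrow or independently remake them.

- The probe may not be double-stranded or may be the wrong sequence. Confirm that the oligos are reverse complements and contain the site, then run the duplex beside the labelled single strand on a 12 to 15% native gel. To reanneal, mix equimolar strands in 10 mM Tris, 50 mM NaCl and 1 mM EDTA, heat to 95 degrees for five minutes, and cool over an hour or more. Annealing in water is a common slip. If even free probe is invisible, check labelling and detection.
- The binding buffer may have an omission or dilution error. Check the pH and compare with the recipe that worked. Typical conditions are 10 to 20 mM Tris or HEPES at pH 7.5 to 8, 50 to 100 mM KCl, 1 mM fresh DTT, 5% glycerol and 0.1 mg/ml BSA, plus any required metal or ligand. Include a lane without poly(dI-dC), since excess competitor can erase a purified protein's shift.
- The protein may have deteriorated. If old probe and old buffer also fail, thaw an untouched wild-type aliquot, spin it, and check the supernatant by SDS-PAGE. Signal stuck in the wells suggests aggregation.
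- The complex may be dissociating during the run. Make sure no SDS got into the gel, running buffer or loading dye, and use a prerun 5 to 6% gel in cold 0.5x TBE at about 100 V.

Once wild type shifts again, titrate both proteins side by side from roughly 1 nM to 1 micromolar, so that weakened binding isn't mistaken for none. Only then consider redesigning the linker.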